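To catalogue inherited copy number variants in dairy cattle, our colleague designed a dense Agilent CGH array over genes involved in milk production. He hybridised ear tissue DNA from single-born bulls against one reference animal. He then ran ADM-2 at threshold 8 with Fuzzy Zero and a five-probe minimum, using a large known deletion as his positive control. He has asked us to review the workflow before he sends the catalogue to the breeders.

Strict caller settings are the customary way to get a clean catalogue, but they favour long intervals whether or not those are real. The score is approximately the absolute mean log2 ratio times the square root of the probe count, divided by noise. An extended, slight drift can thus survive threshold 8 while a true three-probe duplication barely passes 6. That threshold alone may sacrifice half the real variants, and Fuzzy Zero and the probe minimum can remove more. His large control would pass regardless.

He should first rehybridise any array whose derivative log ratio spread is 0.3 or higher, with 0.2 or lower as the goal. He should then reanalyse at threshold 6, disabling Fuzzy Zero and enabling centralization and GC correction, and admit intervals of two probes upward whose absolute mean exceeds 0.3.

The main cleanup comes next. An interval stays only if a third or more of its probes reach +0.5 for a gain or −0.8 for a loss, with two required in a three-probe interval. In a diploid animal, gaining or losing a copy ideally gives +0.58 or −1, and drift seldom comes close.

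Two people should then read each bull's profile, including targets the software passed over, rating candidates likely, possible or unlikely against the surrounding probes and noise. Variants reported to breeders need an independent assay such as qPCR, particularly near centromeres. Repeating several bulls will indicate how much a single hybridisation misses, which may be up to half.

The cutoffs rest on limited human data. He should tally which verified and disproved cattle calls survive each option, including small variants, and soften the probe cutoffs if real ratios are compressed. The amplitude filters are unsuitable for tumours or mosaic animals, whose real changes are shallow.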